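Dear colleague,

When flies overproducing an enzyme in their clock cells shift activity between day and night, it's easy to conclude that the enzyme governs that behaviour. But unrelated proteins can do likewise, possibly by burdening the cells. Parental controls make no extra protein, so a side effect of the genetic method passes for a discovery.

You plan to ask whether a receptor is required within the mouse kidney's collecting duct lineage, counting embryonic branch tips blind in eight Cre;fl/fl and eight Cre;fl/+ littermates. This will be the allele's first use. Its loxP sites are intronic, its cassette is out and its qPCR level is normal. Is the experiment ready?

Your controls also escape part of the method. As the parental flies are spared the burden, your heterozygotes are spared living entirely on modified alleles. If those alleles falter everywhere, poor branching caused by surrounding tissue would be blamed on the ducts.

None of your three reassurances prevents a floxed allele from acting much like a knockout without Cre. How often this happens is unknown, so please add Cre-negative fl/fl and fl/+ embryos first. Count tips at matched stages, and detect transcript and protein on adjacent sections. Transcript without protein in Cre-negative homozygotes points to a faulty allele. If their protein and branching are normal, you can attribute a Cre-dependent defect to the recombined lineage.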